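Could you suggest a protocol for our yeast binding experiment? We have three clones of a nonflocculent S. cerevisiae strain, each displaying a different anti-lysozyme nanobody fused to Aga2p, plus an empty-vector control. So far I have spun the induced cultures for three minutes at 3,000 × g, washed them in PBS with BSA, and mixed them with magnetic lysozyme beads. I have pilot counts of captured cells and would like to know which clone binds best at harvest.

Wash all four strains into the same batch of PBS with BSA, just as you have been doing. A common buffer matters most here, because differences in spent medium, including its pH and any shed nanobody, could distort your ranking.

Centrifuging becomes a problem when you want the resting adhesion of cells carrying a force-activated adhesin. With Als5p, whose amyloid-forming segments are thought to gather it into patches, a single spin and resuspension can add roughly two-thirds to initial binding. Such cells should be assayed straight from buffered culture. Yours bind through a nanobody on Aga2p, which has no such clustering mechanism, so ordinary washing is appropriate.

1. Induce at least two independent cultures of each strain under identical conditions.
2. Pellet at your usual setting, wash twice, and resuspend until the suspension is even. Brief vortexing is fine.
3. Adjust all suspensions to the same density and dispense three 1 mL samples from each.
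4. Add the same number of beads to every tube. Use your pilot counts to choose an amount that the best clone does not saturate.
5. Mix all tubes at the same speed and temperature for the same time.
6. Collect the beads on a magnet, remove unbound cells, and give every tube an identical gentle rinse.
7. Count captured cells as you did in the pilot, and divide by the number added.
8. Subtract the fraction captured for the empty-vector strain. Average the tubes within each culture, then compare clones using cultures as the replicates.

The clone with the highest corrected fraction is your best binder at harvest, provided its lead is clear against the variation between cultures. Capture depends on display level as well as affinity, so stain an aliquot for the fusion's epitope tag if you also want to know why it wins.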